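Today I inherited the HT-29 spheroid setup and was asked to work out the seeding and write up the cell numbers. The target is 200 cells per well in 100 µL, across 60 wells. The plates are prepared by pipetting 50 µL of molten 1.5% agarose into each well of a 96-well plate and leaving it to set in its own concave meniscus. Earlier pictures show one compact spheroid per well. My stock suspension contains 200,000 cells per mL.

Small cell numbers on agarose make me ask whether the number I seed is a fair starting number. It can fail when microwells are cast against a solid mold. Pulling the mold out can leave ragged walls that hold back as much as half the cells, often for days, even if the mold was polished or coated. That estimate is rough, but with such wells I would treat seeding as an upper limit until I had inspected the walls.

Our agarose sets in its own meniscus. The surface forms against air, and nothing is pulled away from it, so there is no demolding damage to catch cells. I have no reason to add a wall survey or change the plates. I'll do the ordinary seeding calculation.

1. I'll make sure the stock is a single-cell suspension and confirm its viable count just before use, since any counting error carries into every well.
2. I need 200 cells in 0.1 mL, which is 2,000 cells per mL. That is a hundredfold dilution of the stock.
3. Sixty wells take 6 mL. To leave some spare, I'll make 10 mL from 100 µL of stock and 9.9 mL of medium.
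4. I'll dispense 100 µL per well, mixing the reservoir regularly so that early and late wells receive the same concentration.
5. I'll count about ten test dispenses spread across the run. Random sampling alone should give a standard deviation near the square root of 200, or about 14 cells.
6. I'll incubate the plate and take the routine pictures to confirm that spheroids have formed.

The write-up will say that spheroids were initiated at 200 cells seeded per well, give the measured delivery with its standard deviation, and describe the agarose preparation. I'll use that delivered count as my baseline, with no deduction.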